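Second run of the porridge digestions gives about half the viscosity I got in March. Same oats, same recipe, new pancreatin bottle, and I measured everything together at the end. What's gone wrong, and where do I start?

My best bet is that the beta-glucan was being broken down while the samples waited. Pancreatin can carry beta-glucanase side activity that varies between lots, so the new bottle and the delay could be acting together. Next likeliest is that the new bottle has more amylase or protease activity and removes more of the thickening from starch and protein. Warmer samples or a different shear rate could also contribute, so check those against March first.

1. Make one porridge and split it after the gastric phase between new pancreatin, old pancreatin if any remains, and buffer alone.
2. Read each immediately after digestion, then one and three hours later, at 37 °C and your March shear rate.
3. If the new bottle starts near the March value and then falls, the wait is responsible. Stagger the digestions and read each at a fixed time.
4. If it is already low, incubate it with purified oat beta-glucan, alongside a boiled pancreatin control. Thinning shows beta-glucanase, and you should change lots. Otherwise, assay amylase and trypsin and dose by activity instead of weight.
5. If the old bottle also reads low, check cooking time, water loss and pH.

If you must measure in batches, boil capped aliquots for ten minutes on collection, but compare with fresh readings first, because heating can itself change viscosity. If this run waited in the freezer, some beta-glucan may have come out of solution. To check, read a thawed aliquot and an oat-free blank at 37 °C, before and after ten minutes capped at 80 °C.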